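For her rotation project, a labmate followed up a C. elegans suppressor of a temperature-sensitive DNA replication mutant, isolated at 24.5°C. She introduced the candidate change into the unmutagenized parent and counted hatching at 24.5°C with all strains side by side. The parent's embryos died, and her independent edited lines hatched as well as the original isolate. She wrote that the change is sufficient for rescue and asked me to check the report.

Hatch counts reflect how many embryos retain enough function to finish development. When an isolate reaches that level with help from background variants, its suppressor can seem inactive once rebuilt alone, and slightly cooler assays are needed to expose it. Here, however, the edited lines already match the isolate at the screening temperature, so there is no missing rescue to explain. Her single-temperature comparison was the right test, and the independent lines guard against an editing accident. I told her to submit the conclusion as written, with no temperature series.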